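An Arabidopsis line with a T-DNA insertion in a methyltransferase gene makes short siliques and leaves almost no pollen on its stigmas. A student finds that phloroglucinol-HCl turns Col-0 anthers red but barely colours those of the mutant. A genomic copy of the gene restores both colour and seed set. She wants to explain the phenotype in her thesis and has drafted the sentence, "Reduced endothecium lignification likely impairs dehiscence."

**1. Do her data support the sentence?**

No, even with "likely". Phloroglucinol mainly detects coniferaldehyde residues, so a lignified wall can stain very poorly. Nearly colourless anthers can open on time and shed little because their pollen has aborted. The rescue ties both traits to the gene, which could affect each independently. For now she should write, "Reduced staining suggests altered lignin content or composition. The cause of low pollen release is undetermined."

**2. What should she examine?**

Opening and contents matter most. Using at least three biological replicates of the mutant and Col-0, she should section buds and fresh flowers at anther stages 11 to 13 and stain with toluidine blue. The septum should be open at stage 12 and the stomium at 13. She should follow the pollen throughout, since it can disappear after stage 11. Alexander staining of intact anthers then distinguishes purple grains with cytoplasm from green, collapsed walls. Shed samples cannot separate trapped pollen from missing pollen.

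Next she should test surviving grains for three nuclei with DAPI and for germination in vitro. She should image endothecium autofluorescence in cleared anthers at identical confocal settings, exciting at 405 nm and collecting at 420–530 nm. Finally, she should put Col-0 pollen on mutant pistils, where failed seed set indicates a female defect, and cross heterozygotes reciprocally with Col-0, where fewer than 50% heterozygous progeny indicates a gametophytic effect.

**3. How should she interpret what she sees?**

Anthers that stay closed or open late with pollen inside support failed dehiscence. Normal opening with collapsed grains points to abortion, and the staining is then reported separately. Retained fluorescence suggests altered lignin composition, pending chemical analysis, while loss of both signals supports reduced deposition. There is too little evidence to say how often pale staining misleads, so her own anthers must decide.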